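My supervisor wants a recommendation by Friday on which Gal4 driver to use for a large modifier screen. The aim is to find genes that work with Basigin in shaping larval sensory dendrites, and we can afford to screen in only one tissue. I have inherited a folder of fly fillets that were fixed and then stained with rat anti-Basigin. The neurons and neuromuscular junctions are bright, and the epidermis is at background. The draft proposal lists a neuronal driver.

The choice of driver depends on that empty epidermis being real, and these images cannot tell me. With this antibody, fixing first can hide epidermal Basigin while sparing neuronal and junctional staining. I could spend months screening one tissue after excluding its neighbor on a false negative.

Before recommending anything, I need new fillets with the primary applied while they are alive.

I will dissect and immediately add antibody, 1:100 in saline with no detergent, for 15 minutes at room temperature. Next come three 3-minute washes in PBS, followed directly by 18 minutes of gentle shaking in 4% paraformaldehyde, also at room temperature. Then I will wash, permeabilize and block in Tween-20, taking 0.3% as a first guess. This antibody reportedly needs Tween-20 instead of Triton X-100, but merely changing the buffer would leave the epidermis dark. After blocking, I will add anti-HRP for dendrites and anti-Coracle for septate junctions and enclosed dendrite stretches. Secondaries, washes and mounting finish the job, all without Triton.

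Sibling fillets will serve as fixed-first and no-primary controls under the same microscope settings. If the dilution needs work, I will judge it by the epidermis, looking for cell outlines and stretches of dendrite that coincide with Coracle.

I should be careful about what that would prove. The method has only qualitative support, misses internal protein and could cluster Basigin, so I want matching patterns from GFP traps. Label on a dendrite might also belong to the epidermal cell around it. Expressing tagged Basigin only in the epidermis would address that, and epidermal RNAi would test the stain's specificity.

On Friday I will say that the old images do not exclude the epidermis. Location alone will not establish function, so we should knock Basigin down in each tissue and examine the dendrites before committing to a driver.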